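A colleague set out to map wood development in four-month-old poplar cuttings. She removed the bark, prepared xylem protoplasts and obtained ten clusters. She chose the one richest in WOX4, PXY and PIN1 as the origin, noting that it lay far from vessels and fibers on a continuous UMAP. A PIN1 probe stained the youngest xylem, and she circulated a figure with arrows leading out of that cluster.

The arrows are premature. Most initials leave with the bark, and ray parenchyma could explain the markers, the distance and the stain. Her origin may be an endpoint. She should first sequence laser-captured rays, vessels and fibers from matching internodes, then name clusters where transcriptome-wide correlation agrees with overlap in upregulated genes. Only then should she seek ray and fusiform origins among the remaining cells. Experience across labs is mixed, so she must test this cluster herself. A ray match means arrows should point toward it, and ambiguity means omitting them.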